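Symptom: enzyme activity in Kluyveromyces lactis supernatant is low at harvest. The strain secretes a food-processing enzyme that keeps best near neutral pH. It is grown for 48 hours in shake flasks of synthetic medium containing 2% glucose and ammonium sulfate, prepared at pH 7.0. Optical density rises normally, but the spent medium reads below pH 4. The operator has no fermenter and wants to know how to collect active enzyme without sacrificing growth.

Readings like these arise because yeast releases protons as it assimilates ammonium. The medium has little buffering capacity, so healthy growth can expose a secreted enzyme to damaging acidity.

The obvious corrections carry risks. Enough citrate-phosphate to absorb all that acid can stall yeast, and at pH 7 a long lag can appear with only about 35 mM. Complete replacement with urea sends pH upward and can badly slow Saccharomyces cerevisiae, so do not assume it is harmless in another yeast. Combining the two nitrogen sources removes most of the drift and allows a much weaker buffer.

1. Replace the nitrogen supply with ammonium sulfate and urea at 2.5 g/L each. This is the most important change.
2. Prepare the remainder with 1.7 g/L yeast nitrogen base free of amino acids and ammonium sulfate, 20 g/L glucose and any required drop-out supplement.
3. To each liter, add 16.5 mL of 1 M disodium phosphate and 1.8 mL of 1 M citric acid.
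4. Trim the finished medium to pH 7.0 with either solution. Sterilize by filtration to avoid decomposing the urea.
5. Grow trial flasks next to the old medium, comparing lag, growth rate and final density. Take supernatant pH at inoculation, halfway and harvest. A final value around 6.5–6.7 is normal.
6. Cut the buffer if growth starts late. For excessive acidification, first try starting a little higher or using proportionally more urea, treating both as unproven adjustments.
7. Assay the enzyme directly. The recipe's effect on secreted yield is unknown, and citrate can bind metals that an enzyme needs.

Evidence in K. lactis is limited to one laboratory strain. Repeat the checks with fresh stocks, higher sugar or sealed deep wells. If the enzyme cannot tolerate the remaining drift, test another buffer such as Bis-Tris or arrange active pH control.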